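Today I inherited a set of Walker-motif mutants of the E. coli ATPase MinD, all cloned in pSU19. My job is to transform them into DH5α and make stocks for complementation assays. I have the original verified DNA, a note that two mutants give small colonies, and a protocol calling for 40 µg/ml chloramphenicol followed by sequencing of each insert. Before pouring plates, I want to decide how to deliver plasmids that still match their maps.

Those small colonies suggest a burden, so the dose is my first decision. DH5α may contain IS10 regardless of its written genotype. In this vector family, 25 to 40 µg/ml can enrich plasmids with IS10 lodged just before cat, probably because its promoters improve resistance. I could get flawless minD reads from a plasmid that had grown by 1.3 kb.

I will therefore make both plates and broth at 10 µg/ml, beginning with the transformation. If plasmid-free DH5α grows, I will edge the dose up until it stops. I will freeze stocks early and hold back some original DNA.

Every mutant gets its own digest, with enzymes that free the insert and have no site in IS10. I want a 2.3 kb backbone and a full-length insert. Any 3.6 kb backbone means sequencing across the cat promoter and restarting from a clean clone.

I cannot assume these mutants are susceptible, or that the low dose fully protects them, as little has been tested. Comparing each final preparation with its original will tell me what I am handing over.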